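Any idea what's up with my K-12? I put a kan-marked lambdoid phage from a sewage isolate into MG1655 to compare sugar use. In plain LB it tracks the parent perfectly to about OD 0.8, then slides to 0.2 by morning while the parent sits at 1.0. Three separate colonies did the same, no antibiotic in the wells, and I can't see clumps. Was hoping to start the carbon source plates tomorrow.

Your best bet is that the prophage is inducing and lysing the cells as growth slows. Some Stx2a lysogens of K-12 crash like this in plain LB, apparently with no inducer needed, though your phage needs its own check. Three colonies behaving alike points to the phage itself. In order of likelihood:

1. The lysogen induces readily in dense culture. Try 30 °C and fresh, exponential starters, and check M9, since induction depends on the medium.
2. The colonies carry free phage and sensitive cells, or lose the prophage. Restreak twice on kanamycin and confirm integration by junction PCR if you know the site.
3. A virulent phage came along from the stock. Remake the lysogen from plaque-purified phage.

Tonight, grow parent and lysogen in LB and M9 glucose. Spot dilutions of filtered supernatant from before and after the drop on lawns of both strains. A jump in titre with turbid plaques only on the parent fits 1 or 2, while clear plaques on both suggest 3. Patch about 50 pre-crash colonies from plain LB onto kanamycin, since many sensitive ones would indicate 2.

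I'd make tomorrow's plates a small pilot with full curves, because lysis would look like poor sugar use in an endpoint reading. For each sugar, compare the phage-to-chromosome ratio by qPCR in the exponential starter and final whole culture. Falling OD with a large rise supports induction, while poor growth without one suggests a metabolic cost. If the crash persists, compare growth rates before the drop. As this is a sewage phage, also check it for Shiga toxin genes if you haven't, before growing more or deliberately inducing it.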